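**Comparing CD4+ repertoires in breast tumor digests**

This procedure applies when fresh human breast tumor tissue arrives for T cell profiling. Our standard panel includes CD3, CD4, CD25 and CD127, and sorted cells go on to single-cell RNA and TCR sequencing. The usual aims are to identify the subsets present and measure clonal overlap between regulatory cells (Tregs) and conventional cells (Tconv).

Inside a breast tumor, a CD25+ cell can retain CD127 while expressing an activated Treg program. Such cells often share clones with Tregs, so filing them under Tconv can exaggerate overlap between lineages.

1. Index-sort all CD4+ T cells, so that each receptor stays linked to its phenotype.
2. Keep CD25-negative, CD25+CD127-low and CD25+CD127+ cells separate. This matters most, because merging distorts overlap and discarding loses a possible intermediate.
3. Compare FOXP3, CTLA4, CCR8 and LAYN across the groups, because the supporting evidence is still sparse. Expect double-positive cells to resemble Tregs. High TCF7, CD40LG and ANXA1 without that program argue for Tconv.
4. Flag FOXP3-poor, CXCL13-high cells within the Treg gate, since they may not be regulatory.
5. Report three pairwise Morisita–Horn similarities, the clones common to all groups, and the fraction of Tregs in clones shared with each other group. Work per patient, because sharing varies widely.
6. Review sort purity, because 1–3% contamination can make a dominant clone appear shared.
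7. Describe sharing as relatedness, since it cannot show which population arose from which.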